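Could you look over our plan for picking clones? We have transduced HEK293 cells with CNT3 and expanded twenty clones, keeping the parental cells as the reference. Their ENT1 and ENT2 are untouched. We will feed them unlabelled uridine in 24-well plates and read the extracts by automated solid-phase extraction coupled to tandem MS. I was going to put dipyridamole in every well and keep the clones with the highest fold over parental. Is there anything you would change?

I would settle the inhibitor on one expressing clone first. Your readout includes uridine the cells already contain, and dipyridamole can raise the parental signal enough to compress every fold value, even while clone signals climb. It may be trapping that uridine, although this hasn't been established.

Plate that clone and the parental cells in triplicate for three treatments: 5 µM dipyridamole, 50 nM nitrobenzylthioinosine (NBMPR) to block ENT1 alone, and no inhibitor. Add matching wells without substrate for each. Equilibrate in sodium-containing buffer for at least 20 minutes at 37 °C, give 10 µM uridine with the treatment for 10 minutes, wash four times ice-cold, and extract with methanol. Normalise to protein from parallel wells.

Screen under whichever treatment gives the highest clone/parental ratio. I expect NBMPR, but your format could behave differently. Higher substrate-free readings with dipyridamole would suggest retention. Leave those readings unsubtracted, or your denominator becomes unreliable.

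If you later switch to gemcitabine, redo this pilot, because dipyridamole may well win there.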